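Dear colleague,

A neuroscientist would naturally assume that the calcium signal lost under a channel blocker is that channel's share. But some blockers also shrink the voltage spike that opens other channels, probably exaggerating the share. Any tool with a second route to the readout can mislead like this, which brings me to your plan.

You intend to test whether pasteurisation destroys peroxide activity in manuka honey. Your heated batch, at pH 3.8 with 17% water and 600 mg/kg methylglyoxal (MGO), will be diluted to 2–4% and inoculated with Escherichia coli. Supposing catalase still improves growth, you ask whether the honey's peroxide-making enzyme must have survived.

You too would be reading a difference as the work of a single target. Catalase is your blocker, and MGO stands where those other channels do, because catalase can weaken its inhibition as well. We don't know how. You could thus see rescue with the honey's enzyme entirely dead, and wrongly declare it heat resistant.

The neuroscientist can watch the spike directly, whereas you need a separate mixture. Make artificial honey with 600 mg/kg MGO, dilute it identically, and run it with and without catalase. Collect full 24-hour curves, since these doses chiefly delay growth and leave final density much the same. Unless the heated honey regains more hours than this mixture does, beyond replicate error, you haven't shown surviving peroxide activity. If it does, confirm by measuring peroxide production.

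With best wishes.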